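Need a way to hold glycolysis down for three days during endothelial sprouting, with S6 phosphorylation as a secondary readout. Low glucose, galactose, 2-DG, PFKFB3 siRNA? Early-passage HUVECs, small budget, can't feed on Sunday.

I'd use PFKFB3 siRNA. It typically cuts endothelial glycolysis by about a third, lasts through a three-day assay and works in normal medium, so missing Sunday is fine.

Transfect at 60 to 70% confluence with 10 to 20 nM siRNA and RNAiMAX, changing the medium after four hours. Use a non-targeting control and, ideally, two separate siRNAs. Transfect Wednesday, form spheroids or coat beads Thursday, embed Friday, feed Saturday and image Monday. In parallel wells, confirm knockdown and lower lactate output per cell on Friday and Monday.

If siRNA is too expensive or transfection harms sprouting, titrate 2-DG from 1 to 5 mM in normal 5.5 mM glucose. It also disrupts N-glycosylation, so include a 1 mM mannose condition, where rescue would point to that side effect. I'd skip low glucose, which drifts towards starvation between feeds. Galactose gives stronger, steady suppression, but needs glucose-free medium and dialysed serum, and HUVECs may tolerate it poorly. If respiration compensates, galactose can also leave pS6 high where low glucose would lower it, so check phospho-ACC for energy stress if you use it.

For pS6, blot Ser240/244 against total S6 from the parallel wells. Feeding strongly stimulates it, so harvest every condition at the same interval after a medium change. Since knockdown also slows proliferation, image at 24 hours during Saturday's feed, before cell number confounds sprout length.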